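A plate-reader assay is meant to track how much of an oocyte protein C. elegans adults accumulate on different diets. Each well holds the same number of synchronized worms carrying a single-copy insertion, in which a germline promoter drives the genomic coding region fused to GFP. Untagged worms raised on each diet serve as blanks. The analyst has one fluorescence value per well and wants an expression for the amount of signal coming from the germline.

Ordinarily, blank-subtracted fluorescence is called germline signal, which assumes the promoter alone sets expression. Retained native introns may add intestinal expression, possibly through GATA-factor sites, although this is unproven. A well sums every tissue:

Reading = background + germline GFP + other GFP.

Blanks remove only background, so gut GFP remains. Image whole tagged and age-matched untagged worms identically, including long exposures, and subtract the untagged intestinal mean. A GFP-specific excess beyond control variation, recurring across insertions, probably means the last term matters. In that case, rebuild from cDNA with synthetic introns and verify restriction before equating the corrected reading with germline signal.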